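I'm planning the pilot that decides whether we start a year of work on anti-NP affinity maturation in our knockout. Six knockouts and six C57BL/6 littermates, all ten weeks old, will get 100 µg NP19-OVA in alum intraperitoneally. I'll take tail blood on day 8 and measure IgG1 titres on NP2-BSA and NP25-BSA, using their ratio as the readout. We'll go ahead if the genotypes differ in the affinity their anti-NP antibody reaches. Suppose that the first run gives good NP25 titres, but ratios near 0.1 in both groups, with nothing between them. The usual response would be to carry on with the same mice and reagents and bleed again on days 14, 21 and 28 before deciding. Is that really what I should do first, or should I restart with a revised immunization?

My decision rests on the affinity the antibody eventually reaches, and day 8 says little about that. Germinal centres are only a few days old, and serum IgG1 comes mostly from early, largely unmutated plasmablasts. A ratio near 0.1 is what I'd expect from both a normal mouse and one entirely unable to mature its response.

Could the immunization still be wrong? Abundant, highly haptenated antigen might relax selection, but 100 µg of NP19-OVA in alum is within the ordinary range for driving maturation in C57BL/6 mice. Good NP25 IgG1 titres show that priming and switching worked. If NP2-BSA were too densely conjugated to discriminate, the ratio would already be high. A poorly performing NP2 coat could give a low ratio, but nothing points to that, and reimmunizing wouldn't fix it.

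Might early antibody mask the later response? With a typical IgG1 half-life of about a week, only around a seventh of the day 8 antibody remains at day 28. That leaves out continued low-affinity secretion, which could blur day 14, but most early plasmablasts are short-lived, and wild-type ratios typically reach 0.5 or more by four weeks.

Are six per group enough? They give about 80% power for a difference of 1.8 standard deviations. If controls reach an assumed 0.6 and knockouts 0.3, the standard deviation would have to exceed about 0.17 for power to fall below that. I could miss a subtle defect, but nothing suggests that another immunization would reduce the scatter.

Continuing costs twenty days and three bleeds. Restarting costs twelve more mice and at least 28 days, with no identified fault to correct. I'm about 90% confident that the controls will mature enough to make the comparison informative. I would carry on with the same mice and reagents, bleed on days 14, 21 and 28, and decide then.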